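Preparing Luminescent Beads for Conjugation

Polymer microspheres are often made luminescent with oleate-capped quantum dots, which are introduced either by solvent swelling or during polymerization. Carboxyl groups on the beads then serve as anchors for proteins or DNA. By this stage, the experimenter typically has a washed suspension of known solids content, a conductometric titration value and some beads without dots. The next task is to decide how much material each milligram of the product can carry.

That quantity must be determined on the loaded beads themselves. Although hydrophobic dots might be expected to sink into polystyrene, they accumulate at its surface, where they are thought to occupy carboxyls. Dot-free beads therefore overstate capacity. Titration conceals the loss and may even rise, apparently because oleate contributes groups accessible to protons but not to larger molecules.

As a provisional estimate, about one-third of the unloaded capacity remains after swelling and about two-thirds after loading during polymerization. These fractions have a narrow basis and are not general correction factors. The loss may be absent with molecular dyes, or when dots are buried before carboxylation.

The preferred assay attaches a reporter by the intended coupling chemistry, then frees it for measurement away from the scattering and absorbance of the beads.

1. Prepare replicate samples of about 5 mg of loaded and unloaded beads. Include no-EDC controls for adsorption and solvent-only controls for swelling.
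2. Treat with excess EDC/sulfo-NHS in MES, pH 5, for one hour.
3. Exchange into phosphate, pH 8, and incubate overnight with a pyridyl disulfide amine such as N-APPA. Establish that more reporter gives no more signal.
4. Remove unbound reporter by washing, and reduce with about 4 mM TCEP for 45 minutes.
5. Centrifuge, wash the pellet twice and combine the three supernatants.
6. Measure the liberated 2-thiopyridone at 343 nm and subtract the blank to obtain A.
7. Compute nmol/mg as 10⁶AV/(εlm), where V is the combined volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is the path in cm and m is the bead mass in mg.

The answer is an upper bound for proteins and DNA, whose inputs require their own optimization. Electron microscopy helps to locate the dots. A less negative zeta potential also suggests trouble, but capacity can fall without any such change.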